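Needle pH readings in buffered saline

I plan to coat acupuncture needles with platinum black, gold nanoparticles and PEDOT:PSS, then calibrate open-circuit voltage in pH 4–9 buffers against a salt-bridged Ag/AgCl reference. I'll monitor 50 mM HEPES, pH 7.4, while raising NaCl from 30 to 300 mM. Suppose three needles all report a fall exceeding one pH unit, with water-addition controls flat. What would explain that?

The direction of the shift is a useful clue. With the usual negative calibration slope, an apparent fall of one pH unit means the needle became more positive, by up to about 59 mV.

Could the solution really have acidified? Salt shifts the apparent pKa of HEPES, but only by roughly a tenth of a unit, and NaCl brings almost no acid to challenge 50 mM buffer. The reference is also a weak candidate. The bridge isolates it from sample chloride, and with concentrated KCl the junction potential should change by only a few millivolts.

The coating can supply much more. PSS carries fixed sulfonate groups, making the film a cation exchanger whose potential rises with sodium activity. If you titrated the HEPES with NaOH, total sodium goes from roughly 50 to 320 mM, which could give about 40–45 mV. With a sub-Nernstian pH slope, say 35 mV per unit, that reads as a fall exceeding one unit. All three needles would share this response, and adding water would not reveal it.

The likeliest explanation is therefore sodium response of the PEDOT:PSS, with the true pH still near 7.4. Check the same solutions with a glass electrode, and plot needle voltage against log sodium activity at verified constant pH. If the shift is much larger than 60 mV, sodium exchange alone cannot explain it. Recalibrate in buffers matched for cation content, since your original slope may itself include a sodium contribution. Where salt varies, you will need an independent correction or a more proton-selective coating, such as iridium oxide.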